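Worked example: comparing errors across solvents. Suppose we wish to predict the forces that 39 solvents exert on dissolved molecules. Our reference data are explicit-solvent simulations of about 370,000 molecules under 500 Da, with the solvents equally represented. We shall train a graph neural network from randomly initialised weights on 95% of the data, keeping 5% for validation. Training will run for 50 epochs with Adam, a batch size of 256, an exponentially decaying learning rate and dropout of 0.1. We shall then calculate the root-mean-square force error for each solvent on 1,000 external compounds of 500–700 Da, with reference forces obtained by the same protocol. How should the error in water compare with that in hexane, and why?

The detail to notice is that root-mean-square error is an absolute measure, so it tends to grow with the forces being predicted. Water exerts strong, directional forces on polar and charged groups through hydrogen bonding and electrostatics, and these change sharply with conformation. Hexane acts mainly through dispersion and packing, giving weaker, smoother mean forces. Even with equal training data and similar fractional accuracy, water will have the larger error.

Could a single random initialisation reverse that order? It would have to shift the two errors differently, by an amount comparable to the gap between them. With hundreds of thousands of examples and 50 epochs, different seeds should give similar errors, differing by perhaps a few per cent. Both solvents also share one network and the same 1,000 test compounds. Seed variation could swap two similar solvents, but water and hexane lie near opposite extremes.

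We should therefore expect a clearly higher force error in water than in hexane, because its solvation forces are larger and more sensitive to local structure.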